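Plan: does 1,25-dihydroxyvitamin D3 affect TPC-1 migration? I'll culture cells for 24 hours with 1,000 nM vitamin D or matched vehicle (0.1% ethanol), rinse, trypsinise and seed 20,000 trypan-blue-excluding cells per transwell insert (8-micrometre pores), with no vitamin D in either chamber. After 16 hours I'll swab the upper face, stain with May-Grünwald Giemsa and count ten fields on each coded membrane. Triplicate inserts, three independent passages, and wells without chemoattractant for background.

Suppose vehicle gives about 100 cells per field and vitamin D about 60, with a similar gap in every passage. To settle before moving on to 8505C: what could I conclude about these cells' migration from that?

The count on the underside depends on how many live cells go in and how readily they cross. Since 1,000 nM is far above physiological levels, I should consider whether 60 versus 100 could simply reflect cell death.

Any cells killed during the 24-hour treatment are rinsed away or left out of the trypan blue count, so both groups start with 20,000 viable cells. To explain the gap, roughly 40% of the treated cells would have to pass that count and then die or become incapacitated before crossing, within 16 hours and with the compound removed. Trypan blue does miss early apoptosis, but a day of 1,25-dihydroxyvitamin D3 tends to slow the growth of carcinoma cells modestly, and a hidden wave of death on that scale is unlikely. Freshly replated cells also have limited time to divide, so slower growth should contribute little.

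Ethanol and handling are matched, the membranes are coded, and the gap recurs in each passage. I'll subtract each group's no-chemoattractant background, average the triplicates and compare the three passages as paired replicates.

I could conclude that 24 hours of pretreatment with 1,000 nM vitamin D reduces TPC-1 transwell migration by about 40% before background correction, and that the effect is evident in the 16 hours after washout. I can move on to 8505C with the same protocol.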